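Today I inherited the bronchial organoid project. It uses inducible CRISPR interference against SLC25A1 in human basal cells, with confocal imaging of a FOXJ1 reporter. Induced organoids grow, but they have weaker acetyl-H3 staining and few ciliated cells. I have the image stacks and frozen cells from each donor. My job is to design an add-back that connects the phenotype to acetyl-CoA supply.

My first impulse is ACSS2 with acetate, but that assumes any acetyl-CoA will do. In basal cells lacking citrate export, this bypass can deepen the ciliation defect while the total rises. Growing them in a gel gives me no reason to expect otherwise.

I will therefore repair the citrate supply. One pair of lines gets wild-type or transport-dead R282H carrier, at matched protein levels, from a promoter my guide does not recognize. Another line gets SLC13A5, since these cells have little means of importing citrate. I will grow it with and without citrate and verify that intracellular levels climb. I expect incomplete recovery, and only when citrate is supplied.

Success will mean better early FOXJ1 promoter accessibility and acetylation, followed by more ciliated cells.

Separately, I will cross ACSS2 with acetate in induced and uninduced organoids, after checking the medium's own acetate. Distinct pools are only an inference, and losses in uninduced organoids would point to harm from the bypass itself. A failed bypass will not make me abandon the acetyl-CoA hypothesis.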